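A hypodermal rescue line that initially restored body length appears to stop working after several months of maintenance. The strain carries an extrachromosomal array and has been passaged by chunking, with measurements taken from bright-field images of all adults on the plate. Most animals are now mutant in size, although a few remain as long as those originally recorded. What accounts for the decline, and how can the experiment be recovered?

Most likely the array still works, but most of your worms no longer carry it. Extrachromosomal arrays reach only a fraction of the progeny, and chunking lets non-carriers accumulate. Measuring every adult in bright field then mixes the few rescued animals with their mutant siblings.

Check the co-injection marker under fluorescence. If the long animals are positive and the short ones mostly negative, you have your answer.

- Single about ten marker-positive animals, and keep the plates with the best transmission.
- Maintain the line by picking five to ten positives each generation, and freeze it promptly.
- Pick positive and negative L4 siblings without regard to size, and measure about 30 of each 24 hours later, on three separate days.

A few short carriers are expected, because mosaic animals can keep the marker while lacking the array in much of the hypodermis. If most carriers are short, suspect silencing or a change in the array, and thaw an early stock. Failing that, reinject with less rescue plasmid and digested genomic DNA as carrier, and keep three independent lines.

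If there is no visible marker, single the long animals and confirm the transgene by PCR after they have laid. For long-term use, an integrated array or single-copy insertion removes the need for picking.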